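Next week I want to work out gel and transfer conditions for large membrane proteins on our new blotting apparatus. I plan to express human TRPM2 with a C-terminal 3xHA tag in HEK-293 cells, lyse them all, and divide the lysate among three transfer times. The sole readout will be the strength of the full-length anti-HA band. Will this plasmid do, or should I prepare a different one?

The thing to ask is whether anything in this job requires the channel to open. If it did, this would be the wrong plasmid. In HEK-293 cells, three HA copies on human TRPM2's C terminus nearly wipe out the H2O2 response, and that channel passes only small ADP-ribose currents although it gets to the surface. For imaging or patching, I would put a stop straight after the first copy and test the product against untagged TRPM2 with both stimuli.

Here, though, every cell goes into lysis buffer, and all I measure is a band. The triple-tagged protein runs at its expected size and is perfectly good for detection on a blot. Whatever the repeats do to gating has no bearing on which transfer time works best, and I am drawing no conclusion about activity.

There is no reason to reclone or to book the calcium rig. I will use the 3xHA plasmid, load equal amounts of lysate with a mock lane on each gel, and choose the transfer time that gives the best full-length band.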